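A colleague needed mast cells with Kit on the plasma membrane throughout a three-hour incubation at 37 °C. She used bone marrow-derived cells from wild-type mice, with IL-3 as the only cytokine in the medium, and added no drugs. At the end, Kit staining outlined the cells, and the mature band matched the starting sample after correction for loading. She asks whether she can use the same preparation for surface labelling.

Review: She can go ahead. Retention becomes difficult with constitutively active Kit, which is continually internalised and appears to be degraded through rafts when only clathrin is blocked. That case calls for 50 µM Pitstop 2 plus 1 µg/mL filipin, although reports conflict, so anyone using it should verify surface staining and mature Kit levels. Her receptor is wild type and has received no stem cell factor, so it already stays at the surface. Her images and blot support this, and she should label the cells as planned, without inhibitors.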